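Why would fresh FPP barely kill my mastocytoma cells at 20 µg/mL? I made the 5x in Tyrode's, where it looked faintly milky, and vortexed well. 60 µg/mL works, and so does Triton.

My best bet is that some FPP precipitated in your 5x, so the cells received less dissolved compound than you intended. Pyrophosphates bind the calcium and magnesium in Tyrode's, and vortexing only disperses the resulting solid. At 60 µg/mL, enough may remain available to kill. However, 20 µg/mL (about 46 µM) could also simply be near the bottom of a steep dose response.

FPP can precipitate in wells containing Tyrode's too, yet it needs extracellular calcium to kill, so give the cells FPP first and calcium last:

1. Check that the original stock is clear, then make the 5x in 0.9% NaCl, just before use. It should stay clear.
2. Wash the cells twice in calcium-free PBS and resuspend in 0.9% NaCl. Add the 5x, or the stock directly, and mix immediately. Wait 10 minutes, add CaCl₂ to 2 mM and follow death for an hour.
3. Compare the old and new methods at 10, 20, 30, 40 and 60 µg/mL, with matched vehicle and Triton controls and the same cell number and exposure time. The buffer change itself may contribute, so include saline wells with calcium from the start.
4. Spin a little of the milky 5x at about 15,000 g for five minutes, alongside buffer alone. A pellet only with FPP supports precipitation. If the buffer itself is cloudy, remake it and check that the pH is 7.4.

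With calcium added last, 20 µg/mL may well be enough. If the curves all match, it is probably too low under your conditions. Wash out any residual serum, since albumin binds lipids, and try fewer cells or a longer exposure. If you just need reliable killing, use 60 µg/mL, but avoid calculating an EC50 from cloudy preparations. If you want potency under physiological conditions, keep calcium present throughout.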